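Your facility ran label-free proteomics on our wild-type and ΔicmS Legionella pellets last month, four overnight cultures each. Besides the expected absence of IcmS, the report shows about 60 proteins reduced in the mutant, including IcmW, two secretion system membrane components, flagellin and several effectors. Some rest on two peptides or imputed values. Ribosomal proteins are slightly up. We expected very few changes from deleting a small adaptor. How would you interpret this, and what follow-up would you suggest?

My best guess is that you have a small direct effect of losing IcmS on top of a difference in growth phase. Lower flagellin and effectors with higher ribosomal proteins suggest that the mutant cultures were less far into the post-exponential phase, when Legionella switches on its transmissive traits. Overnight cultures can easily straddle that transition.

The IcmW decrease is probably real, because IcmS and IcmW form a complex and stabilize each other. Some effectors might also be less stable without them, but these data can't separate that from growth phase. The membrane component decreases are probably real too if they are DotL and DotM. Without IcmS, the ClpAP protease degrades DotL as cells enter stationary phase, and DotM depends on DotL for stability.

Before growing anything, I'd reanalyze without imputation, requiring at least two unique peptides and measured values in three of four replicates per strain, with a 5% false discovery rate. List proteins undetected in one strain separately, since imputation makes their fold changes arbitrary. Two-peptide hits are credible when both peptides agree across replicates. Then compare harvest ODs with the sample clustering and look at other flagellar and stationary-phase proteins. A coordinated decrease would be the quickest support for the growth explanation.

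For follow-up, grow wild type, mutant and a complemented strain from fresh plates in one batch of medium, with four cultures each and empty vector controls where appropriate. Follow their growth curves and harvest at matched exponential and post-exponential stages, checking motility as well as OD. A flagellin blot is a cheap way to check the matching before paying for more proteomics. Targeted mass spectrometry would then suit IcmW, the membrane components and a few effectors. Expect the mutant's DotL to be normal in exponential phase and low in stationary phase, however well the cultures are matched.

Changes that disappear with matching at both stages were due to growth phase, while those that persist at either and are complemented can be attributed to IcmS. If the flagellin pattern survives matching and complementation, sequence the mutant for a secondary mutation in a regulator such as letA, letS or rpoS.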